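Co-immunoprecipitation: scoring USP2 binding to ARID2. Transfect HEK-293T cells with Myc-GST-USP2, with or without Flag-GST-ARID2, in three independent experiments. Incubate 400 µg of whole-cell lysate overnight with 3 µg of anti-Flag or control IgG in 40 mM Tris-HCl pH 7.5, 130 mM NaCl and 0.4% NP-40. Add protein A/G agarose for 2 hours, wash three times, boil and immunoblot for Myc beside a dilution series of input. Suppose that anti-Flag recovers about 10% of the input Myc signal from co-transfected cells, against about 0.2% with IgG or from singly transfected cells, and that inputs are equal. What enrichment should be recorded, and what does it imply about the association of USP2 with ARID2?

Let's start with the arithmetic. We recover 10% against a background of 0.2%, with equal inputs, so the enrichment is about 50-fold. The controls tell us that the Myc protein is not appreciably sticking to the beads or antibody, and that its recovery needs the Flag protein.

Now let's follow a newly made Myc-GST-USP2 molecule. Its GST domain folds and needs a partner, because GST is a stable dimer. In a co-transfected cell, that partner can be another Myc-GST-USP2 or a Flag-GST-ARID2, and the GST interface is the same either way. Once a mixed dimer forms, it meets only mild detergent and near-physiological salt during lysis and the overnight incubation, and ordinary washes are unlikely to separate it. Anti-Flag then brings it down, even if the USP2 and ARID2 portions have never touched.

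Could that account for as much as 10%? If we assume roughly random pairing, the Flag construct need supply only about a tenth of the GST subunits, or somewhat more allowing for incomplete capture. That is entirely plausible, so the tags could explain the whole signal. Neither control addresses this, because IgG captures no Flag protein and singly transfected cells contain none. Overexpression might also encourage weak contacts, but the shared dimerising tag is the much more concrete problem.

We should record about 50-fold enrichment of the tagged construct, but we cannot take it as evidence that USP2 associates with ARID2. We would expect co-precipitation from these fusions whether or not the native proteins bind. To find out, we repeat with Myc-USP2 and Flag-ARID2 lacking GST, or remove GST from at least one partner. We can also pair Myc-GST-USP2 with Flag-GST fused to an unrelated protein to expose the tag contribution. If binding survives removal of GST, an endogenous co-immunoprecipitation can then test whether it occurs at normal levels.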